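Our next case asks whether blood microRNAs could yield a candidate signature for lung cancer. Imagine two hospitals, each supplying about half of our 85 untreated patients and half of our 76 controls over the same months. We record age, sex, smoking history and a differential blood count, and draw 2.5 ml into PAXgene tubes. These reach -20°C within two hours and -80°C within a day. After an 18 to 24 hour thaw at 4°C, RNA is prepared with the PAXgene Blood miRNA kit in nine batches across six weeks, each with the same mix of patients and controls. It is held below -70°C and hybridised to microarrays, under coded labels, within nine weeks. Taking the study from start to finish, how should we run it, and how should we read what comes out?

I start with the tube, because its additive needs time to lyse cells and complex their RNA. PAXgene tubes normally get at least two hours at room temperature, whereas these are frozen within two hours and thawed cold. That could reduce recovery, although the long thaw provides further contact time. To create a signature, any loss, degradation or reagent carryover would have to differ between patients and controls. Both groups share hospitals, months, tubes and extraction batches, and nine weeks below -70°C is undemanding for purified RNA. I would expect a little added noise at most, with no reason for a group bias.

Next I consider what else that lysis does. It pools RNA from red cells, platelets and leukocytes, swamping any contribution from the tumour. Lung cancer often brings anaemia or a raised neutrophil-to-lymphocyte ratio, easily enough to shift cell-enriched microRNAs. Smoking and age can alter the same populations. This affects what a signature means, but the recorded counts and histories let me examine it.

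I would run the study essentially as planned, giving every thawed tube two hours at room temperature before centrifugation as an inexpensive safeguard. I would record yield, purity and integrity, expecting them to be similar between groups, and carry the balanced allocation through labelling and hybridisation. I would then compare groups allowing for hospital, batch, age, sex and smoking, and add blood counts to see which candidates carry further information. Any classifier needs its feature selection inside cross-validation, and training at one hospital and testing at the other is a useful check. I would read the surviving differences as credible candidate markers, probably of the host response and unlikely to be handling artefacts. They would then need RT-qPCR confirmation and an independent cohort, including benign lung disease, before supporting a diagnostic claim.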